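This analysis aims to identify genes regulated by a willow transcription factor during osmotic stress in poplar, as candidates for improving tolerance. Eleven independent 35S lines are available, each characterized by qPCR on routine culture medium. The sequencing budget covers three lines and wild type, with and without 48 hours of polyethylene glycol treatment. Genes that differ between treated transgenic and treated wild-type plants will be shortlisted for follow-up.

Line selection will depend on expression during treatment, because stress can deplete a 35S-driven transcript and obscure both its targets and its benefit. As the frequency of such losses is unknown, we will check before sequencing. Every line and wild type will supply three independent pools after 48 hours of polyethylene glycol or mock exposure. We will calculate ΔCt as transgene Ct minus the mean Ct of treatment-stable references, report both conditions, and sequence the three lines with the lowest treated ΔCt. If all lose most of their transcript, absent downstream responses will be considered inconclusive.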